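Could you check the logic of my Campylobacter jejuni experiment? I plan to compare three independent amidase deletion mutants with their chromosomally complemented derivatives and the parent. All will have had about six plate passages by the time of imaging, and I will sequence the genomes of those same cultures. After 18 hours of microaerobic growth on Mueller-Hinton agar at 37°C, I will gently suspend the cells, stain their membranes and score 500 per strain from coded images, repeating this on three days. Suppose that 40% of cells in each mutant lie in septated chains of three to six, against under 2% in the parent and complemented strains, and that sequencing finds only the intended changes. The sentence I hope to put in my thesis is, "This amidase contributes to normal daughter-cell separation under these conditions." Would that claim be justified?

A deletion can be blamed for a defect that really comes from something else in the strain, and C. jejuni gives you reason to take that seriously. Its homopolymeric tracts switch readily, so six passages could change the capsule or flagella and with them the way cells associate. But the same accident would have to occur in three independent mutants and then reverse in each complemented derivative. You are also sequencing the cultures you image, so the passages leave no unexamined interval. A polar effect on a neighbouring gene would recur in all three mutants, but supplying the amidase gene alone should not correct it.

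Could the chains arise between the plate and the slide? Cells scraped from agar can clump, and stressed Campylobacter can form filaments. Neither readily produces an end-to-end row divided by septa, which your membrane stain lets you recognise, and the parent receives the same handling. Suspension is more likely to break a few fragile chains, making 40% an underestimate. Colonies also contain cells of different ages, but catching more of them in ordinary division would give you pairs, and you are counting runs of three to six.

The counting leaves little room for doubt either. Cells within a chain are not independent observations, so 500 cells carry somewhat less information than that number suggests. Even so, a difference of at least twentyfold, scored from coded images on three days, is far beyond plausible sampling error or observer bias.

That leaves the reach of your wording. These images would not show that the enzyme cuts septal peptidoglycan directly, or that separation is impossible without it, since 60% of the cells lie outside such chains. Your sentence asserts neither. “Contributes to” fits a partial defect, and “under these conditions” confines it to the medium, temperature and culture age you tested.

So yes, with those results I would be very confident in the claim. Run the experiment as designed and use the sentence as written.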